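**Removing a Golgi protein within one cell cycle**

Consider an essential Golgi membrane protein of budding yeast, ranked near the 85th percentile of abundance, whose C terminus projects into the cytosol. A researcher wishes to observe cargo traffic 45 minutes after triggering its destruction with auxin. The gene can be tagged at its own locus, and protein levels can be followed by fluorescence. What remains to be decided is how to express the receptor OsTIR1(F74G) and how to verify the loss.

Most people would first reach for the powerful TDH3 (GPD) promoter, reasoning that more receptor means faster destruction. Yet the moderate ADH1 promoter already meets the need. TDH3 can actually raise the amount of protein surviving treatment while lowering the amount present beforehand. One untested interpretation is that target and ubiquitin ligase each bind their own receptor molecules and so are seldom brought together. The effect is documented for very few proteins, and its size must be measured for each new one.

Begin, therefore, by integrating the receptor under ADH1. Fuse mIAA7 or AID* and a fluorescent protein to the cytosolic tail. Expect these degrons to alter resting abundance by around 10% and 20% respectively, compared with around 35% for mAID.

Next, expose a growing culture to 0.5 µM adamantyl-auxin. Take readings, F(t), at 0, 15, 30, 60, 90 and 120 minutes, adding one at the 45-minute observation point. Obtain B from untagged cells and N from tagged cells with no receptor. Two quantities then describe the strain:

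Basal loss = 1 − (F(0) − B)/(N − B)

Fraction remaining = (F(t) − B)/(F(0) − B)

A protein of this abundance can decline by about 90% in half an hour and by more than 95% in an hour, even when embedded in a membrane. Waiting two hours or more is mainly a concern for the most abundant 5% of proteins. Here, a floor above 10% deserves attention. Set ADH1 against the weaker RNR1 promoter before adding receptor or directing it to a compartment, and retain whichever gives the lowest level at 45 minutes without excessive basal loss.

Should the untreated cells still lose too much, place the receptor under GEM-GAL control. Supply 800 nM estradiol shortly ahead of auxin, because giving them together postpones depletion by about an hour. Avoid overnight induction at this dose, which causes greater basal loss than ADH1.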